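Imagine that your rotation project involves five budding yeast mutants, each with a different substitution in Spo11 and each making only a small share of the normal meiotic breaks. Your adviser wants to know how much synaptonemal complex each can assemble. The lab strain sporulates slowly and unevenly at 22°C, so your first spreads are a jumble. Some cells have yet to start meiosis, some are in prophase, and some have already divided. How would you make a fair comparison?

Most people would delete NDT80 and let the cells pile up, but that changes the very thing being measured. With a long enough wait, some feeble alleles achieve synapsis in almost all nuclei, while others hardly budge. We suspect continued break formation, although that is an inference. Either way, real differences can vanish and small ones can balloon, and your wild-type control gives no warning.

So leave NDT80 alone and let an antibody do the staging. Red1 accumulates in prophase and disappears by the first division. Take isogenic homozygous diploids, hold them at 22°C, and use a trial time course to find each strain's peak of Red1 and synapsis, perhaps near 24 hours.

Now find at least 100 Red1-positive nuclei and inspect their Zip1. Fewer than two lines counts as none, two or more as partial, and lines everywhere as full. Report the share showing any complex, and the share of those that are full. Finally, ask whether earlier and later samples agree, and whether crossing over in unarrested cells tells a similar story.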